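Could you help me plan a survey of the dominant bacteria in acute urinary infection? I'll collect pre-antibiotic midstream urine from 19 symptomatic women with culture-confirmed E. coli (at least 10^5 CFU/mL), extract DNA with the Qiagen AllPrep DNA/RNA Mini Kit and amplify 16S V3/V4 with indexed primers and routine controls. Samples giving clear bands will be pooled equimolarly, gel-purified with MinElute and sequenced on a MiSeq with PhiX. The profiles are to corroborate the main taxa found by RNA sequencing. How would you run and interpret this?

V3/V4 sequencing gives relative bacterial abundances, usually to genus level. Reagent contaminants can dominate sparse urine samples, but at 10^5 CFU/mL or more, pelleting 10 mL gives at least a million bacteria, which should swamp that background.

Your plan therefore suits the question. Chill and pellet the urine promptly, bead-beat before AllPrep extraction, and sequence your blanks and a mock community alongside, using 2 × 300 reads. Denoise, assign taxonomy and report any samples that failed to amplify. Expect Escherichia/Shigella to dominate most profiles, with variable Lactobacillus, Gardnerella and other urogenital flora. Matching dominant genera in each woman's RNA data provides your corroboration, although percentages will differ because RNA also reflects activity.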